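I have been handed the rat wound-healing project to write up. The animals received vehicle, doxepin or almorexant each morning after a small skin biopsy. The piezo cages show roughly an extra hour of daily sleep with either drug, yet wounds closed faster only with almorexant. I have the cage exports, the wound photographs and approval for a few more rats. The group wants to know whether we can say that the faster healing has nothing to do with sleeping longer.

Before anything else, I need EEG/EMG from rats on vehicle and on each drug. The cages call an animal asleep when it lies still and breathes evenly, and a rat on doxepin might do that while awake. If much of its extra hour is quiet wakefulness, longer sleep could be exactly why the other group healed faster. Subtracting vehicle will not remove an error caused by the drug, and more piezo recordings would only estimate the wrong number more precisely.

Could the error be big enough? With true sleep fraction S, measured sleep is sensitivity × S + (1 − specificity) × (1 − S). For a rat awake twelve hours daily, losing eight percentage points of specificity creates about an hour of false sleep. That would be our whole effect, so here is my plan.

1. I will record EEG/EMG and piezo simultaneously, using our doses and morning schedule. If each rat receives every treatment, I will balance the order and allow washout.
2. I will score wake, NREM and REM hourly and summarize each lighting phase separately. Extra piezo sleep in the dark would suggest sedation, but similar profiles would not prove agreement.
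3. I will calculate bias as piezo minus EEG sleep for every treatment and phase. True gain is then piezo gain minus (drug bias − vehicle bias).
4. I will compare the drugs directly on EEG total and NREM sleep. Unless the confidence intervals exclude differences that are substantial beside the gain, we will reset doses using EEG.

I cannot borrow a correction factor, since the evidence is thin and comes from mice. For now, I will write that healing differed despite similar piezo estimates, leaving duration, architecture and sleep-independent effects open. If the match holds, I can argue that duration alone is insufficient, while allowing that depth may differ.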